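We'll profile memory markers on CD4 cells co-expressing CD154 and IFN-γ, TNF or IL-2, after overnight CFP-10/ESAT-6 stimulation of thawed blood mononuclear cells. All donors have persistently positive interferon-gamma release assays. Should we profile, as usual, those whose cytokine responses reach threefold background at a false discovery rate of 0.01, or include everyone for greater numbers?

Whenever an activation marker helps define specific cells, I ask whether background could be filling the gate, since unrelated cells would then be described as responders. CD154 used alone overnight can make many people look sensitised to tuberculosis without other evidence of it. The reason is unknown, and results differ across laboratories, so see how yours behaves during your ordinary look at the unstimulated plots.

Your gate, though, pairs CD154 with cytokines, which is the condition under which it stays informative. Your usual donor selection also rests on cytokines, with both a statistical and a fold threshold. CD154 alone decides nothing.

Keep the usual approach. Memory proportions aren't corrected for background, so including everyone would add unreliable values. Profile the co-expressing cells in the donors who pass.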